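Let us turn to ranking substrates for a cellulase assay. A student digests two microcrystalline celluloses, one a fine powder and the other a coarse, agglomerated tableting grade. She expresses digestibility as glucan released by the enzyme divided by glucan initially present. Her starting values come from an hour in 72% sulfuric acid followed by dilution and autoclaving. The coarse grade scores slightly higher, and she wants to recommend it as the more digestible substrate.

Look at her denominator. It counts only the cellulose that the acid dissolved, and some coarse, agglomerated grades are still partly solid after an hour's swell. Underestimate the starting glucan and you overestimate digestibility, perhaps enough to reverse her ranking. Matching crystallinities would be no reassurance, because the likely obstacle is slow entry of acid into densely packed material.

So she should ball-mill and dry the portion used for composition, then swell about 5 mg in 50 µL of the acid for four hours at room temperature. She adds 1.45 mL of water and autoclaves at 121 °C for an hour with recovery standards.

Won't the wait destroy xylose and mannose? At room temperature they appear to hold up. The evidence is narrow, however, so she should include one-hour tubes and her fine powder. If glucose climbs while those sugars hold level, her original denominator was too small.

Finally, she totals the corrected polymer masses against the dry weight. Several percent may still be missing, and that uncertainty belongs beside her recalculated ranking.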